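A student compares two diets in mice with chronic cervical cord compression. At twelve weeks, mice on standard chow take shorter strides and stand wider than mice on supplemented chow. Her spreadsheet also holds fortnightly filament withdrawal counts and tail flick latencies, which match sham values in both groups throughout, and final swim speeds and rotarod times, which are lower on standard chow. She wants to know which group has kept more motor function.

**When can footprints rank groups backwards?**

They can do so when an intervention spares movement but heightens pain. Sore mice guard their paws with short, wide steps that resemble weakness.

**Does that apply to these diets?**

No. Touch and heat sensitivity stayed at sham levels in both groups, so neither has extra reason to guard. Swimming and rotarod also agree with the walkway.

**What should she do?**

She should compare stride length and stance width against shams as usual, and report better preserved motor function in the supplemented group.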